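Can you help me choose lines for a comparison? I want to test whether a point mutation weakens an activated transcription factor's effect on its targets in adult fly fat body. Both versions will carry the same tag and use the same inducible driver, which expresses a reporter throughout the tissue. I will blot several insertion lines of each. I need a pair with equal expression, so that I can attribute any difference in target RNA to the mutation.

Most people would pick the two lines with the closest band intensities. That matches tissue averages, but a little protein in every cell can give the same band as a great deal in a few, with very different effects on targets. Your reporter cannot settle this. In adult female fat body, a driver with even GFP expression gives strong nuclear accumulation of activated AOP in just a quarter or so of cells, which makes patchiness something to look for in both your constructs.

Use the blots to make a shortlist, then stain for the tag in several induced and uninduced flies per line, reared with the blot samples. Keep imaging settings fixed and select nuclei by DAPI so that dim cells are included. Calculate each line's responding fraction and check that the comparison survives a change of threshold. Measure whole-cell signal too, since equal nuclear staining need not mean equal total protein.

Choose a pair that matches in both responding fraction and per-cell intensity. If none does, hold off attributing target differences to the mutant's activity.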